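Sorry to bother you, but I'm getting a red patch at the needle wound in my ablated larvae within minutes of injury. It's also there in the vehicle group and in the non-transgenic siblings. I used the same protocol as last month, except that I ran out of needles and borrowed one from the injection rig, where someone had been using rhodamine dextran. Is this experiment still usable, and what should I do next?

It's almost certainly rhodamine dextran from the borrowed needle, since non-transgenic fish have it too. Red measurements at the wound are compromised, but birefringence and other channels may be usable if the needle made comparable wounds.

1. Wound about five non-transgenic larvae with a fresh needle and five with the borrowed one, and image at identical settings. A patch only with the borrowed needle confirms it. If both show it, replace the medium and dish, then check for wound autofluorescence.
2. Repeat the experiment with fresh needles and clean holders. Don't wait for the patch to fade, as dextran can persist for days inside fibres and mimic reporter labelling.
3. If these larvae are precious, fix them and detect the reporter with an antibody and a far-red secondary, using the non-transgenic siblings as negative controls.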